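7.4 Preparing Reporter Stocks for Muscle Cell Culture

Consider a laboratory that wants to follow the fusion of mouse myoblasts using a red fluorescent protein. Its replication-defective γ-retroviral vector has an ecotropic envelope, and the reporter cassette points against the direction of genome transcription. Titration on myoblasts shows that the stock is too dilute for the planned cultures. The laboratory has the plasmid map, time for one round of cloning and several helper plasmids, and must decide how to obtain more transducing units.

Opposing transcripts form double-stranded RNA in producer cells, which depresses titer. Early termination prevents the duplex, whereas Nodamura virus B2 protein suppresses the response to it. Using both seems prudent, but can yield less vector than termination alone, because B2 has a cost that shows once its benefit disappears.

Insert an intron, oriented with the genome, 10–30 nucleotides after the reporter promoter's transcription start. It should contain an antisense polyadenylation signal trimmed so that it cannot terminate the genome. Splicing removes the insert before packaging. Then transfect only the transfer, packaging and envelope plasmids, reserving B2 for inverted vectors without the insert.

At dilutions giving under 20% red cells, titer equals the positive fraction multiplied by cells seeded, divided by milliliters of supernatant. Support for the B2 penalty is narrow, and its local size should be established with three or more paired preparations balanced with empty plasmid.

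Persistently poor yields suggest competing splice sites around the packaging signal or, in VSV-G preparations, transduction of producers by insert-free progeny.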